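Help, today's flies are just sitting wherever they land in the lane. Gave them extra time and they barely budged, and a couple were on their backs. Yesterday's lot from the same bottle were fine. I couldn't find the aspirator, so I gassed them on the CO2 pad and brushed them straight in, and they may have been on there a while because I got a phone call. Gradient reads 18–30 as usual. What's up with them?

It's almost certainly the CO2. Even a brief dose disturbs walking for a while, and a long spell on the pad also dries and chills them, so they can be impaired for many hours. Discard today's run, since their positions only show where they landed.

1. Put the gassed flies in a food vial, laid on its side so they don't get stuck. Most should be up within an hour or two, but don't reuse them for data.
2. Load a few ungassed flies from the same bottle. Tap them in through a funnel, or make an aspirator from tubing, a cut pipette tip and a scrap of mesh. If they explore normally within a few minutes, you have your answer and can carry on today, provided you're still in your usual time window.
3. If those are sluggish too, tap some down in a clean vial. Poor climbing points to the bottle, so check for dried food or overheating and use another. Normal climbing points to the lane, so wash off any cleaning residue, air it and check the surface with a separate probe.

When you do need CO2 for sorting, keep it under about five minutes and allow at least 24 hours on food, preferably 48. Sorting into individual vials then lets you tip each fly in awake.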